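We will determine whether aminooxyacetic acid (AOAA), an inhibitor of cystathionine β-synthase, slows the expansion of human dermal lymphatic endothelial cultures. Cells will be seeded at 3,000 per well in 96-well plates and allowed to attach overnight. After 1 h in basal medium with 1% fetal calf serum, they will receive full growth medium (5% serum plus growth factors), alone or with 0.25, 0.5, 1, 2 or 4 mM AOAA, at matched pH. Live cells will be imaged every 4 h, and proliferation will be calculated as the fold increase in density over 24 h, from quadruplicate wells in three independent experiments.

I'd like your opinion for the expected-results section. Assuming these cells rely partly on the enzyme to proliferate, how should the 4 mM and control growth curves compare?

Let's start with what an imaging growth assay needs. It works best on rapidly dividing lines that form a visible monolayer and have room to expand, whereas our lymphatic endothelial cells are large, flat, slower and contact inhibited. Could the controls run out of space or grow too little? We have 3,000 cells on about 0.32 cm², or roughly 9,000 per cm², which is comfortably subconfluent. With a rough doubling time of 30 to 48 hours, we expect a 1.4- to 1.7-fold increase in a day, enough to see slowing. If density means covered area, respreading after the hour in low serum may affect the first readings, but all wells share that brief treatment, and it is unlikely to dominate the whole curve.

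Next we ask whether the inhibitor stays available. AOAA forms oximes with carbonyl compounds, including pyruvate in the medium. At around 1 mM, pyruvate could blunt our lowest doses, but it cannot consume most of a 4 mM dose, so we still expect inhibition there.

Then we have selectivity. At millimolar concentrations AOAA also inhibits other pyridoxal phosphate enzymes, particularly the transaminases that support aspartate supply and the malate-aspartate shuttle. That contribution could be substantial, but it also slows growth. It therefore leaves the predicted direction unchanged, while preventing us from treating the size of the gap as a measure of dependence on cystathionine β-synthase.

For the expected results, we can say that both curves start at one, the control rises steadily, and the 4 mM curve rises more slowly, with a widening gap and a clearly lower fold increase at 24 hours. It may be nearly flat, and the images will show whether rounding or detachment contributes. We would report that AOAA slows expansion of these cultures, with attribution to the enzyme specifically resting on a separate knockdown.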